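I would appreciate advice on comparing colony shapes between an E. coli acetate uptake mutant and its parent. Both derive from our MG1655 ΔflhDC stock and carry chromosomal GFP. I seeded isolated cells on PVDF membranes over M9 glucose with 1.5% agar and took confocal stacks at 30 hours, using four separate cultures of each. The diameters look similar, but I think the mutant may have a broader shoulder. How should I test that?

Most people would start by averaging each colony's height around its center and overlaying the two strains, and that is the right plan for you.

It becomes unreliable when flagellated cells move about on the membrane, which hard agar underneath does not prevent. The uneven colonies that follow are the reason for deleting *fliC* in a motile parent. Your stock already lacks *flhDC*, the master regulator needed to express flagellar genes. Neither strain makes flagella, so another deletion would gain you nothing.

Extract the upper surface from each stack and measure its height above the membrane. Avoid using GFP-positive volume, since by 30 hours much of the interior may lack the oxygen GFP needs to mature. After the usual inspection of outlines, compute the radial profiles and their slopes, applying identical smoothing throughout. A broader shoulder should appear as a slope that stays shallow farther from the center. Obtain a mean curve for each culture, and base your uncertainty on those four replicates per strain.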